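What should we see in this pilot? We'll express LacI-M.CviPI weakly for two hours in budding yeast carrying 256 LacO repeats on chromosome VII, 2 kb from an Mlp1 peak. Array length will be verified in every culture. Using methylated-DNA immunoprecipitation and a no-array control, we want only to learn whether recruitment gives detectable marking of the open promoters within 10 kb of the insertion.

Repeat arrays can shrink by recombination, but you will catch that when you verify their length.

I also notice that your probe sits next to an anchorage. That probably confines its movement, costing it encounters with remote targets. With a pore site only 2 kb away, your array may well find just a small fraction of the long-distance contacts that it would at 6–9 kb.

To mislead you, though, that shortfall would have to enter your readout. It concerns partners beyond 30 kb or on other chromosomes, and all your promoters lie within 10 kb. Local contacts stay steady even when the array is beside the pore site.

Expect clear local enrichment, then, provided the enzyme is active, and keep the array where it is. Titrate the inducer as usual to maximise local methylation relative to the no-array strain, and score each promoter's nucleosome-depleted region against that control.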